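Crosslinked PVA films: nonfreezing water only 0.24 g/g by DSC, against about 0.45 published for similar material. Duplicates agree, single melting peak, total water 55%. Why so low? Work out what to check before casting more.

Check the calculation first, since nonfreezing water is obtained by difference and the basis matters. At 55% total water you have 1.22 g per g of dry polymer. A result of 0.24 g/g dry implies a melt of about 148 J/g of wet sample, using 334 J/g for ice, while 0.45 implies about 116 J/g. If your peak is near 104 J/g, your 0.24 is per gram of wet film and becomes 0.53 on a dry basis. Confirm the paper's basis and heat of fusion too.

Next, suspect the dry mass. PVA holds water stubbornly, and any left after drying gets counted as polymer. With the same melting area, a true water content of about 61.5% would close the whole gap, and duplicates would share the error. Pierce the measured pans, dry them under vacuum at about 105 °C to constant weight, and recalculate for each. This also catches the DSC pieces being wetter than those used for the 55%, as happens with different blotting.

Then look at the integration. The area would need to be about 27% too high to explain everything, so this is more likely a contributor. Try a sigmoidal baseline, because ice and water have different heat capacities, and run a few milligrams of pure water, which should give close to 334 J/g.

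If those hold up, rerun existing film using the paper's protocol. Failing that, use 5 to 10 mg in hermetic pans, cool to −60 °C and heat at 5 °C/min. Slower cooling or longer cold holds let more water freeze, and the authors may have subtracted a cold crystallization exotherm. If you added water to dry film in the pan just before running, it may not have fully soaked in, so compare a piece immersed to constant mass.

A value that survives these checks is probably real. Higher crystallinity leaves less PVA accessible to water, and crosslinking can consume hydroxyl groups, so compare degree of hydrolysis, annealing and crosslinker level. Only then would I cast more, varying whichever differs most.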